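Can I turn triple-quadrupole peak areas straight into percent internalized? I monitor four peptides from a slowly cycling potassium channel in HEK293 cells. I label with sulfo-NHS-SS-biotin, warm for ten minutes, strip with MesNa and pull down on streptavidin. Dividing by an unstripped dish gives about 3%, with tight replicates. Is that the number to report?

Not yet. A targeted assay measures surface channel that escaped stripping just as precisely as internalized channel. Depending on the lab, leftover label can be negligible or around 2%, which would explain most of your signal.

Label another dish, keep it cold throughout, and strip it. Its area divided by the unstripped area is r. Your uptake is then f = (0.03 − r)/(1 − r), and the background share is r(1 − f)/0.03.

If that share is tiny, subtraction is enough. Otherwise, cap the leftover biotin before opening the cells. Following the strip and iodoacetamide quench, add 25–50 µg/mL free streptavidin in cold PBS containing calcium, magnesium and 1% BSA. Leave it for 30 minutes, then wash five times, because carryover would cap your internalized channel too. Treat the cold dish identically and subtract its area for each of your four peptides before dividing.

This may not work equally well everywhere, as evidence is sparse. Titrate by staining, looking for cold cells that match unlabeled ones and warmed cells that keep their internal signal.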